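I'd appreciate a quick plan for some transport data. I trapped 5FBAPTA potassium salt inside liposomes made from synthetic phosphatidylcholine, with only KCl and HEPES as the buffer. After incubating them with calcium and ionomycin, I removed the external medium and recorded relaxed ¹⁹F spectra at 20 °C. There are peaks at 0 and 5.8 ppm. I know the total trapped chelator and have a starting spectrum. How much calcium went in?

Adding a correction for hidden calcium would overstate your uptake. That concern arises in red cells, where about a third of the chelated calcium appears to associate with protein and escapes detection at 20 °C. Those samples need washing, lysis and measurement at 37 °C.

Your liposomes contain no protein, so the ordinary calculation applies. Integrate the free peak, F, and the calcium-bound peak, B. Multiply B/(F + B) by the total trapped chelator, then subtract the starting value. The spectra you already have are sufficient.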